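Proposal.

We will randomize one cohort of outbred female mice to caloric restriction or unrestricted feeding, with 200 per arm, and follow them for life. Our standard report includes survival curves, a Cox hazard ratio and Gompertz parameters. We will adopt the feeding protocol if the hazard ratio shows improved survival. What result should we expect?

Review.

Parameters estimated within one batch can look more secure than they are, because their intervals omit differences between batches. In lifespan work, a benefit assigned to the Gompertz slope in one cohort may be assigned to the baseline in another.

That may happen here too, but it causes a wrong decision only if something depends on the assignment. Your criterion is the Cox hazard ratio, which is calculated without either parameter. Slower aging and lower baseline mortality would both count as success.

Expect restriction to improve survival, with a hazard ratio probably well below one. Run the cohort as proposed, and decide from that ratio and its confidence interval.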